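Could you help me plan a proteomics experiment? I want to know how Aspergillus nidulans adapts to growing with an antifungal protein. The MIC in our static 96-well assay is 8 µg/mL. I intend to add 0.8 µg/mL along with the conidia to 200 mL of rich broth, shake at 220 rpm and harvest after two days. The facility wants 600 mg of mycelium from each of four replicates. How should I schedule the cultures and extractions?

Your dose comes from a static plate, but your conidia will meet it in shaken flasks, where MIC/10 may leave nothing to extract. Under strong shaking, an antifungal protein can prevent growth near MIC/60 and remove about 95% of the biomass near MIC/130, even with richer broth and more spores. The evidence for this is narrow, so schedule a pilot before booking extractions.

Use your final flasks, volume, broth, inoculum, shaking and harvest time. Test twofold steps from 0.5 to about 0.008 µg/mL alongside an untreated control, extending the series until it brackets partial growth. Weigh the mycelium and choose a dose that inhibits reproducibly but leaves a usable harvest.

Divide 600 mg by the treated yield per flask, round up, and multiply by four for your treated flask count. Before extracting, confirm that the treated-to-control biomass ratio matches the pilot. If inhibition is severe, some protein changes may reflect delayed development.

Briefly treating pregrown mycelium would supply material more easily, but it measures the acute response, so it cannot answer your question about adaptation.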